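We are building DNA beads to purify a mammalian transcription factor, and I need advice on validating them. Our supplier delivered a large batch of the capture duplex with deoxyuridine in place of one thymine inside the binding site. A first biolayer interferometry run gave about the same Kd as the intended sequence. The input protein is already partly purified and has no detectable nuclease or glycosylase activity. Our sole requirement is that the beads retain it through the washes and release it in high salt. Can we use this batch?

The standard check is to compare the two Kd values, and its weakness is that it gives only the net effect of the substitution. That matters when the aim is to learn whether a protein recognizes the thymine methyl, since the uracil complex may rearrange and offset the loss. Such a question needs a cytosine versus 5-methylcytosine comparison, with footprints of free and bound DNA. You only need capture and release, so net binding is the right quantity and the standard check will serve.

Repeat both measurements in triplicate in your loading buffer, at the temperature of the purification. Compare Kd(U)/Kd(T) with the scatter between runs, and compare dissociation rates in wash buffer, because those govern retention. Then couple a small portion of the duplex to beads and carry out one complete purification, running the input, flow-through, washes and eluate on a gel.

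If the protein stays on and elutes in acceptable yield, use the batch. Record that the substitution has little net effect on affinity under your conditions.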